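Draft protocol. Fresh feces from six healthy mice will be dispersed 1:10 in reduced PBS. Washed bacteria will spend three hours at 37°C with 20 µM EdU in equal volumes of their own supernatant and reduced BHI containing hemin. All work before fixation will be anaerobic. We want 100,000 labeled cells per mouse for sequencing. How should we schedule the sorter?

Comments. Oxygen damage is the obvious worry, but the cells stay anaerobic until fixed.

The booking relies on cells working outside their usual surroundings, where a thin medium can leave them too poorly supplied to perform. That probably explains why diluted fecal supernatant alone gives essentially no EdU labeling. Such a failure needs an impoverished medium, however, and yours is half broth, which labels about as well as pure broth. Keep it, and schedule as usual.

1. Run the incubation as drafted, with the routine no-EdU control.
2. Measure this cohort's labeled fraction, subtracting that control.
3. Divide 100,000 by the product of labeled fraction, event rate and recovery to get the time per mouse.
4. Book the sorter, and report the results as replication potential in this medium.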